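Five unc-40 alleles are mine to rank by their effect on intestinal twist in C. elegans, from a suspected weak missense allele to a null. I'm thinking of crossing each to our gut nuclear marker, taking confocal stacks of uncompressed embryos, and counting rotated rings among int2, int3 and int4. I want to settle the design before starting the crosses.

I should cross in a membrane reporter. Nuclear scoring could make even the null look mild, since unc-40 rings with defective rotation can have dorsal and ventral nuclei. By outlines, I expect almost no null embryos to complete all three rings, against about four fifths of wild types.

I'll take one high-resolution stack per embryo, stage-matched at 393–441 minutes, watching for movement after about 409. In transverse projections, I'll ask whether each ring's cells are roughly centred on the dorsal and ventral midlines. Gentler movies, following left and right cells from before rotation, will give direction. A fully turned mutant int2 has usually gone counterclockwise from the front, the reverse of normal.

Why would nuclei and outlines give different answers? Most likely the nuclei reach their usual places without the whole ring completing its turn. Mounting, staging or scoring criteria might contribute too, and the mismatch itself still lacks a measured frequency.

Whatever the cause, I'll rank the alleles by boundary-scored rotation and list reversals separately.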